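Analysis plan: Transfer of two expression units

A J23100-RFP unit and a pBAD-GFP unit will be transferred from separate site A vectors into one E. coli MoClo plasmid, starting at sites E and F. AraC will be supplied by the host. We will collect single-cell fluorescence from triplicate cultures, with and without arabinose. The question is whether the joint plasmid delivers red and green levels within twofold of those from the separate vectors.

The planned sites place each promoter behind its weakest four-base scar among A, E, F and G: E for J23100 and F for pBAD. Scar changes can shift expression more than tenfold, so direct transfer could easily miss our margin. The mechanism is unresolved, and the remedy does not depend on it.

Both promoters will therefore receive screened spacers before assembly. The site A reporters will define the targets. Inverse PCR with two phosphorylated primers, each bearing 18 degenerate 5' bases, followed by blunt ligation, will insert 36 random bases between scar and promoter. We will assay about 192 clones per promoter by cytometry, requiring pBAD candidates to match both induced and uninduced. Designed neutral spacers will not be substituted, as agreement in single reporters does not make them reliable in circuits.

Matches will be retested, sequenced and carried forward with their promoters. Equal insulation by all matches is not established, so the endpoint will be blank-subtracted fluorescence from the completed plasmid. We will accept it if both colors fall within twofold of target.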